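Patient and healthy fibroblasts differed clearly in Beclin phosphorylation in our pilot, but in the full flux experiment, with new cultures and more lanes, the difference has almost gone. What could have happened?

My first suspect is the lysosomal inhibitor, if you are comparing drug-treated lanes. Bafilomycin can raise Beclin S90 phosphorylation even in fed cells, probably through reactive oxygen species, and both it and chloroquine can suppress mTORC1, which depends on working lysosomes. A rise in both groups could hide a baseline difference, though whether that happens in your fibroblasts, with your drug and phosphosite, needs checking. Compare only the vehicle lanes from the flux experiment. If the difference is there, measure phosphorylation without drug and keep the treated samples for LC3-II and p62.

If those lanes have also converged, look at the cultures. Passage, confluence, serum lot and time since feeding all shift autophagy signaling in fibroblasts. Match these, including the last medium change, and test for mycoplasma.

A bigger experiment also means a slower harvest and often several gels. Lyse one plate at a time on ice with fresh phosphatase inhibitors, alternate patient and control samples, and put both on every gel, normalizing to total Beclin.

The quickest way to separate these is to run leftover pilot lysates beside the new vehicle samples. If the pilot difference holds, the change lies in the cultures or harvest. If it disappears, suspect the blotting or lysate storage.

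Finally, a small pilot can overstate an effect. If three matched, drug-free repeats show little difference, believe them, ideally with several donors per group, since healthy lines vary considerably.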